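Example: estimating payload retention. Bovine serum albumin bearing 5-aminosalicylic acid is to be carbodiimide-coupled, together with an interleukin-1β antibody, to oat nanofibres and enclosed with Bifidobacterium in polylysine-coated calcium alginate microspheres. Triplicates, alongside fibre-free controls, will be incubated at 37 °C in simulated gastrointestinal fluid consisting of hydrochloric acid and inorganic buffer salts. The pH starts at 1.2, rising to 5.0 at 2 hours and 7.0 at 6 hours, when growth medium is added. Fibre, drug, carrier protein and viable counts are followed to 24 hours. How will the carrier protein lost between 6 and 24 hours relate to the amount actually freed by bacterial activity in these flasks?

Let's ask what could free albumin without bacterial help. We might suspect the fluid, since pepsin or pancreatin would digest it readily, but ours contains only acid and salts. Two hours at pH 1.2 and 37 °C will unfold albumin while cleaving very few peptide bonds or amide links to the fibre. Hydrolysis at pH 7 is negligible over our window, and any early loss is already excluded by starting from the six-hour value.

Next we have the shift to pH 7, which can swell alginate and let loose protein escape just as the bacteria begin growing. For that to dominate, much of the albumin would have to be merely adsorbed, or whole fibres would have to escape our sampling. With a washed, covalent conjugate inside coated beads, we expect a small contribution, since swelling alone doesn't cut the tether. We should collect all the solids and measure albumin specifically, because medium and bacteria also contain protein.

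So we expect the loss between 6 and 24 hours to approximate the amount freed by bacterial activity, perhaps exceeding it slightly through passive leakage. A bacteria-free flask would quantify that small background, which the fibre-free controls don't measure.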